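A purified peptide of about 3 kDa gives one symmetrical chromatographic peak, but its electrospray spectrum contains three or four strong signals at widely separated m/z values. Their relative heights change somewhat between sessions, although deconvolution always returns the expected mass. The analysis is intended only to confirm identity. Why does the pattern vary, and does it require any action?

No action is needed. The signals are the same peptide carrying different numbers of protons, which is normal in electrospray. A 3,000 Da peptide, for example, appears near m/z 1,501, 1,001, 751 and 601 with two, three, four and five charges.

Their relative heights shift with small changes in three things:

1. The solvent's acidity, additives and organic content affect charging. TFA, for instance, tends to favour lower charge states than formic acid.
2. Source voltages, gas flow, temperature and tuning affect which ions form and how efficiently they reach the detector.
3. Sample concentration affects competition for charge, so heavier loading often favours lower charge states.

None of these changes the peptide's mass, which is why deconvolution keeps giving the same answer. For your identity record, save the chromatogram and the raw and deconvoluted spectra, and report observed against calculated mass. Use either monoisotopic or average values for both, since they differ by about 2 Da at this size.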